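A sheet of host cells can show no holes after a week and still harbour living Toxoplasma. Certain mutants of this parasite survive drug treatment but need about twelve days to clear visible patches. Count patches on the usual day, and you call them dead.

Now picture a mouse held by its tail. Severe nerve disease makes it draw its hindlegs together immediately. Mild disease can take minutes, perhaps through fatigue, so a quick look finds nothing. In both cases, observation ends before the sign arrives.

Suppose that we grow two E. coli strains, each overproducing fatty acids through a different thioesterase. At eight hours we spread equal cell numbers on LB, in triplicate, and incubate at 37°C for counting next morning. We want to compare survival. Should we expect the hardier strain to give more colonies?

Again we have allotted a fixed time, and whatever takes longer will score as absent. Our colonies correspond to the patches and the closing legs, and next morning is our cutoff. Some producers finish appearing within two nights while others need about five days, probably because damaged cells restart unevenly. The slower strain can be far more viable, so our hardier strain could come second on all three plates. Slow strains can also survive poorly, which leaves the morning's winner unpredictable.

So mark those first colonies, move the plates to room temperature, and keep them from drying. Recount daily, budgeting at least five days. Compare survival once neither strain has added a colony for two days running.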